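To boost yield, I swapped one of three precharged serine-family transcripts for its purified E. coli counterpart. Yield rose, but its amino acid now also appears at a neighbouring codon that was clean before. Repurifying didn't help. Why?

Most likely your three tRNAs are no longer evenly matched. The native one carries modifications that probably improve its interactions with the ribosome and EF-Tu, so it can invade a weaker transcript's codon, even through a third-position mismatch. The E. coli serine isoacceptor for the A-ending codon also has a 5-oxyacetic acid derivative of uridine at the wobble position, letting it read G-ending and U-ending codons too, and sometimes C-ending ones. Modifications can therefore improve yield while broadening decoding, and purification cannot remove them. A contaminating isoacceptor is less likely, since repurifying changed nothing.

I would try these in order.

1. Return to transcripts for all three, which is the surest fix. Recover yield by refolding the restored transcript before charging, checking acylation and raising its concentration about twofold, then recheck the neighbouring codon.
2. If you need the native tRNA, reduce it in twofold steps while increasing the neighbour's proper tRNA. Shorten the reaction to 15 to 30 minutes too, because misreading grows once that precharged competitor runs out. Hyperaccurate S12 ribosomes may help only partly: they reject anticodon G opposite a third-position A, but still allow C opposite A and broad reading by that modified uridine.
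3. If cross-reading persists, move the neighbouring monomer to another codon box, or give both codons the same monomer.

The balance varies between families, so to confirm it for serine, compare native and transcribed tRNA at equal charged concentrations on a reporter containing the affected codon, with and without its proper reader. With it, the product masses show each tRNA's share. Without it, efficient reading by small amounts of native tRNA supports direct cross-reading, whereas a trace contaminant should support little product. Also leave out serine and its synthetase if you can, since recharging lets the native tRNA keep competing after the others are spent.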